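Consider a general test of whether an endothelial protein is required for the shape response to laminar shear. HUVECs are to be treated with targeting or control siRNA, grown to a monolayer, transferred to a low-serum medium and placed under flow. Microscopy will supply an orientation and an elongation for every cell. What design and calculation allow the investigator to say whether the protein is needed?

Start with what produces a measurement. A cell's shape reflects its siRNA, its medium and the shear it feels. At fixed shear, write the mean response in medium m as C(m) for controls and K(m) for knockdowns. The experiment yields

D(m) = C(m) − K(m).

Reading D = 0 as "dispensable" assumes that D is the same in other media. For VEGFR2, that assumption is false: knockdown suppresses alignment and elongation in M199, and neither in EBM-2. The contrast survives matching serum and omitting growth supplements, which places the cause in the basal medium, though the mechanism is unknown. For Tie-2, knockdown suppresses both responses in both media. One value of D therefore cannot predict the other, and we must measure both and test

I = D(M199) − D(EBM-2).

The procedure follows from what I requires.

1. All four groups need a common history. Use one donor's cells, seeded on fibronectin at 100,000 cells/cm² and grown for 48 hours in EGM-2.
2. Only the base may vary. Give each medium 2% fetal bovine serum and 1% penicillin/streptomycin, and introduce it four hours before flow.
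3. D can also depend on shear, so hold every group at 15 dyn/cm² for 24 hours.
4. D must reflect protein loss, so verify knockdown and intact monolayers in each medium. Tie-2 siRNA supplies a positive control, although it sheds a few cells in low-serum M199.
5. C and K need adequate sampling. Fit ellipses to VE-cadherin borders for over 500 cells in at least five fields per channel, and test I for both orientation and elongation.

Even two null effects leave room for a role of residual protein. If I differs from zero, report medium dependence and work where the phenotype appears, which for VEGFR2 is M199. If the effects agree, choose either medium and restrict the claim to the media and shear tested.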